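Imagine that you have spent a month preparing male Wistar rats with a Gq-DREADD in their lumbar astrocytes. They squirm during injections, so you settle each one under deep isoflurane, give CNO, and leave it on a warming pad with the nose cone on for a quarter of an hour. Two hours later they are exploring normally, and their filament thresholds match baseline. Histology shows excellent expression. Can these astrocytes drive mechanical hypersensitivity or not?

Repeat the experiment with the rats awake for the injection and moving freely immediately afterward. Habituate them beforehand to manage the squirming, and record their activity for at least 15 minutes.

Why should those minutes matter? Touch and movement excite Aβ fibers, and that input appears to set the direction of the astrocytes' effect. With it, nociceptive synapses strengthen. Without it, they weaken. Your astrocytes were probably activated on that warming pad, but waking up afterward did not bring the hypersensitivity back. Nor should you expect pain relief, because weaker synapses need not raise withdrawal thresholds.

You might be tempted to add animals or test tomorrow, but neither supplies the missing input. Instead, run four groups, with DREADD and control vectors each dosed awake or anesthetized. Test at 1.5, 4.5, 24 and 48 hours. Within each dosing condition, subtract the controls' mean change from baseline from the DREADD group's mean change, and compare those two differences.

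That comparison is your own check. The sensory explanation comes mainly from recordings, and it may not hold in females.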